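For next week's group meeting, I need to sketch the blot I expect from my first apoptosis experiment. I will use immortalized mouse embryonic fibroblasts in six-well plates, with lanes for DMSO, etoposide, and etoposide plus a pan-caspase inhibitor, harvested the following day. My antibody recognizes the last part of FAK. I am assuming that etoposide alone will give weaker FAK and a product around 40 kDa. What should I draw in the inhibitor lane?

Most people would first draw that lane without the small band, reasoning that blocked caspases cannot make a fragment. Draw the band still there. These fibroblasts respond to etoposide by making FRNK from its own transcript, and a C-terminal antibody cannot distinguish it from a piece of FAK.

Use QVD-OPh as your inhibitor and verify the block, for example by loss of PARP cleavage. Collect RNA from matching wells for RT-PCR of FRNK's unique noncoding exon. You should see a persistent band together with induced transcript. A vanished band without transcript would point to caspase cleavage, while a partly reduced band with transcript would suggest both sources. Persistence without transcript would suggest something else, such as another protease.

Because an inhibitor cannot exclude every kind of cutting, the experiment that matters most comes next. Request Fak exon 15 knockout cells, which lack FAK but preserve the internal transcription unit, and give them etoposide. A band appearing there cannot have been cut from FAK. Present that as your next step, ahead of any search for cleavage sites.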